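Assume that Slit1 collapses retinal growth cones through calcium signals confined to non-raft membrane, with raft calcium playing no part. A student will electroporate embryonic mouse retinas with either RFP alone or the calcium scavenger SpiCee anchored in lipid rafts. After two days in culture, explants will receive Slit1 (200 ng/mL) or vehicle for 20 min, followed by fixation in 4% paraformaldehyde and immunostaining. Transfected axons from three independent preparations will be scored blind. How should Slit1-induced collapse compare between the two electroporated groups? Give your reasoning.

SpiCee binds calcium close to where it is anchored. Targeting it to lipid rafts should therefore damp calcium signals in that compartment while largely sparing those at non-raft membrane. Under the stated assumption, Slit1 depends only on the non-raft signals, so the calcium it needs remains available. RFP does not buffer calcium and provides the reference response in axons that have undergone the same electroporation and culture.

Could an overexpressed membrane-anchored protein block collapse simply by crowding or disturbing rafts? It would have to disrupt them enough to impair Slit1 reception or the collapse machinery, although the relevant calcium signal lies outside them. A small lipid-anchored protein on the inner leaflet is not generally expected to do that, and nothing here suggests such damage. That explanation would need attention if the construct blocked collapse and the student wanted to attribute the block to calcium binding. It gives no good reason to predict a block in this case.

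Twenty minutes is enough for the collapse response, and fixation preserves the loss of lamellipodia and filopodia for blind scoring. The comparison to make is the increase in collapsed growth cones over vehicle within each group, across the three preparations.

Slit1 should raise collapse well above the vehicle level in both groups, and to about the same extent in raft-SpiCee axons as in RFP controls.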